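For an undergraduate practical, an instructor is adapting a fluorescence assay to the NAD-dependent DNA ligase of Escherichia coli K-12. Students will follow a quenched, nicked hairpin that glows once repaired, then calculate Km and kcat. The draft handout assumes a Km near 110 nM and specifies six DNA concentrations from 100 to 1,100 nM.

1. Why might this range mislead?

Beacon fluorescence can lag above roughly 300 nM, depressing apparent rates and both fitted constants. That boundary has little supporting evidence, so inspect your own high-concentration traces.

2. Which range should the handout specify?

It should cluster points from about 10 to 225 nM. Reaching only twice Km leaves kcat extrapolated, but helps keep the signal trustworthy.

3. When would a downturn justify fitting substrate inhibition?

It would do so only if an independent readout, such as a urea gel, also showed less product formed per minute.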